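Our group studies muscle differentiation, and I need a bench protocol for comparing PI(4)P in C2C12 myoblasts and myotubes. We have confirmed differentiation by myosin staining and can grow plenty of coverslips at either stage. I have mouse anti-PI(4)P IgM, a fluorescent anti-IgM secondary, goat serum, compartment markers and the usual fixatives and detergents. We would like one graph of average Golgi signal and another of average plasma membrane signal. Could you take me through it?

Use the standard pair of protocols on sister coverslips. Such splitting is a needless loss when staining with recombinant SNAP-P4C, which displays both pools and endosomes after warm aldehyde fixation and cold saponin. Your reagent is an antibody, which largely misses one pool under either condition, so you need both preparations.

First make a buffer of 20 mM PIPES, 137 mM NaCl and 2.7 mM KCl, pH 6.8. Allocate both stages to each protocol, including controls without primary antibody.

For the Golgi, work at room temperature.

1. Fix in 2% paraformaldehyde for 15 minutes.
2. Rinse three times in PBS containing 50 mM ammonium chloride.
3. Permeabilize for 5 minutes with 20 µM digitonin in buffer, then rinse three times.
4. Block for 45 minutes in buffer with 5% goat serum.
5. Apply the primary at the supplier's suggested dilution, with your Golgi marker, for an hour.
6. Wash twice, add secondaries for 45 minutes and wash four times.
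7. Post-fix for 5 minutes in 2% paraformaldehyde, quench, rinse and mount.

For the plasma membrane, proceed as follows.

1. Fix for 15 minutes at room temperature in 4% paraformaldehyde plus 0.2% glutaraldehyde, and quench as above.
2. Transfer to ice and keep all solutions cold.
3. Block for 45 minutes in buffer with 5% goat serum and 0.5% saponin.
4. Apply the primary and surface marker for an hour in buffer with 5% serum and 0.1% saponin.
5. Give two washes, 45 minutes with secondaries and four further washes.
6. Post-fix in 2% paraformaldehyde for 10 minutes on ice and 5 at room temperature before quenching, rinsing and mounting.

Keep microscope settings constant within each protocol. Measure background-subtracted mean intensity inside the marker masks, normalize myotubes to myoblasts prepared the same way, and repeat across independent differentiations. Verify the signals in your cells by pretreating for 30 minutes with 100 nM PI4KIIIβ-IN-10 for the Golgi or 100 nM GSK-A1 for the surface. Each graph will then show the relative change in detectable lipid for its own compartment.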